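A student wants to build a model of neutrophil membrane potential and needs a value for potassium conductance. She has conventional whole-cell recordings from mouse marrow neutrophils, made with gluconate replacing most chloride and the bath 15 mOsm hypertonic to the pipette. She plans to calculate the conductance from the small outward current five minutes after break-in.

**Why might her conductance be too high?** Dialysis activates the "swelling-activated" anion current even in a hypertonic bath. Gluconate permeates about one-sixth as well as chloride, adding outward current.

**What should she do before modeling?** She should record again with 100 µM NPPB in the bath throughout, after checking that it spares her potassium current. Alternatively, amphotericin perforated patch keeps the anion current essentially absent.

**How can she check the remedy?** Evidence for needing NPPB in gluconate is qualitative, so she should exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. Increased outward current means anion conductance remains.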